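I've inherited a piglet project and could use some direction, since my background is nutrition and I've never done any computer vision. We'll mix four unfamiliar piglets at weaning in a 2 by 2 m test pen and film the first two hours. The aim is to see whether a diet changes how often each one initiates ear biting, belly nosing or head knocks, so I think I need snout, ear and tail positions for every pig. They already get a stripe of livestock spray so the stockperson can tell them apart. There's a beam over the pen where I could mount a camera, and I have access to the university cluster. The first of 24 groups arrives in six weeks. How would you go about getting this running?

I'd score the behaviors by hand in BORIS, which is free, and treat tracking as optional. Snout and ear coordinates show proximity but won't reliably separate a bite from a sniff. Your 48 hours of video might take 150 to 250 hours to score, and automation would need hand-scored examples anyway.

In the first two weeks, mount a camera on the beam covering the whole pen, at 1080p and 50 or 60 frames per second, with even lighting. Add a side camera to help confirm bites and belly nosing. Replace the stripe with large marks on shoulders and rump, one color per pig, unrelated to diet. Use the same four colors in every group.

In weeks three and four, film a trial mixing of spare piglets. Define each behavior, its initiator and recipient, and the pause that separates bouts. Use the last fortnight to check agreement between two scorers blind to diet.

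Belly nosing usually emerges days after weaning and peaks around two to three weeks later, so add a later recording if it matters. Also, if penmates share a diet, your sample size is 24 groups.

If scoring proves too slow, train DeepLabCut or SLEAP on the cluster using about 400 frames labeled with snout, ears, shoulders and tail base, and let it flag close encounters for review. I'd try DeepLabCut's single-animal mode with separate parts per pig (red_snout, blue_snout), since its multi-animal mode drops points during contact. The benefit is uncertain in pigs and hidden points get guessed, so check against hand-labeled fights. That can wait until after filming, so only the recording setup must be ready in six weeks.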